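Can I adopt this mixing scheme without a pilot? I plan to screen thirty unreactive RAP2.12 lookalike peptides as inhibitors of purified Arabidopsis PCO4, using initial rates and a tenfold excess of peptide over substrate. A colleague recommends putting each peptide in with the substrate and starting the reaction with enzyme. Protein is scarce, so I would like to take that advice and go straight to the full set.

Best answer: Spend some protein on a pilot. Your colleague has reason to be wary of preincubation, since PCO4 left for a few minutes with such mimics runs several times faster than enzyme left without them. Intended inhibitors then look like activators. When mimic arrives with substrate, the gain is under twofold or absent. Mixing order is the likely reason, but that isn't established, so this scheme is only the first remedy to try. It could also miss slow binders.

Take a few peptides and test both orders side by side, putting peptide in either the enzyme mix or the substrate mix. Hold for six minutes at 25 °C, combine, and divide each rate by its own vehicle control. Include unrelated peptides, which can lift rates modestly, and assay freshly diluted enzyme immediately with and without mimic.

If held enzyme falls below fresh enzyme, fix the holding conditions first. If the two ratios match, ordinary preincubation is fine. If preincubation still raises rates, screen your colleague's way and retain a separate preincubated condition.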